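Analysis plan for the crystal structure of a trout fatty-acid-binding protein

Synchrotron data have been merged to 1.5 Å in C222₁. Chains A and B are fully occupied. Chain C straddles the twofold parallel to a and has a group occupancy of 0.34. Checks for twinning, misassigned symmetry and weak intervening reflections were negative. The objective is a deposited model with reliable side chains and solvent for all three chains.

Because C's density is mixed with its mate's, direct building invites misassignment. We will temporarily triple b, subject to packing and symmetry checks, placing A and B three times and C once, without overlap and at full occupancy. Data will be reindexed as (h, 3k, l). Critically, existing free-R flags will be extended to all unmeasured reflections, letting REFMAC5 substitute calculated terms that separate the densities. These terms bias the map, so every round will include geometry validation as well as regeneration of identical translated chains. Deposition will follow collapse and refinement against the original data, with C and its solvent at 0.33.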